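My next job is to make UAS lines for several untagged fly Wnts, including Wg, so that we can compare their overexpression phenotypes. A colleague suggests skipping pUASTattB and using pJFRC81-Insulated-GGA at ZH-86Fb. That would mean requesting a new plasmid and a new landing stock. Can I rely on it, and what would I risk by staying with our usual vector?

With pUASTattB, I risk getting nothing for Wg, Wnt2, Wnt4, Wnt6 or Wnt10. They can kill injected animals without Gal4, presumably through stray expression, and persistence, chilling and dilution won't fix that. Some groups do succeed with Wg, so it isn't universal.

The suggested pairing gives lines for all seven, possibly thanks to its insulators, although the Wg line needs balancing. That is dependable enough to start with, and comparing survival in one batch against a harmless insert will tell me how it performs here. I'm requesting the plasmid and stock today.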